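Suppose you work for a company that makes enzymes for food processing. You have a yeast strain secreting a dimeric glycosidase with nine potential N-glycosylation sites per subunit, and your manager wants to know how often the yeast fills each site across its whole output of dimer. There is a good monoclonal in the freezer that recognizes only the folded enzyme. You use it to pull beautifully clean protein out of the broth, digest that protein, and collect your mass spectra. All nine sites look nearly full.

Now, what did a molecule have to do to appear in those spectra? It had to fit the antibody. Any dimer with a slightly different shape may have gone down the drain. If those dimers also tend to lack glycans, you have flattered your yeast. And because a dimer is kept or lost in one piece, a site on the opposite face from the epitope has no protection. Allow for an overestimate of twenty percentage points or more at some sites. Repeating the purification just repeats the selection.

So first decide what you are describing. Were you selling the antibody eluate, you would be finished. Your manager asked about all the dimer, and that calls for tag capture followed by size exclusion.

Put a tag on the enzyme and run at least two separate fermentations. Divide each broth, sending half to the antibody and half to the tag resin. The tag brings along free subunits too, so isolate the dimer peak on a sizing column and inspect it on a native gel. Remember that a dimer of the right size can still be misfolded.

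Treat the two halves alike from there. For each site, divide the glycosylated peptide signal by the sum of the glycosylated and bare signals. Ask whether the routes differ by more than the fermentations do, and ask it nine times, because averaging lets the unaffected sites conceal the others. Give your manager the tag-route figures, and mark the route on everything.

You can also balance the books with the dimers that flowed past the antibody. Bound and unbound occupancies, weighted by their shares of the dimer, should reproduce the overall value.

Do make these comparisons, because the effect has been little studied and there is no conversion factor. An antibody obstructed by a glycan could even push the result downward. And neither preparation tells you about enzyme the yeast destroyed before secreting it.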